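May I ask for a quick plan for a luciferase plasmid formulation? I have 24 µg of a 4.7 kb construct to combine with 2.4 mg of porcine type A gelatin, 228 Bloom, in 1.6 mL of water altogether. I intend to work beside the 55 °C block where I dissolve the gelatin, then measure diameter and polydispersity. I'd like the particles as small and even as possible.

The diameters you measure come from complexes that form when positively charged gelatin meets DNA, and the temperature of that meeting matters. At your 100:1 ratio, gelatin straight from the 55 °C block gives particles over twice as big, and much less even, than gelatin at 37 °C or room temperature.

Use the block just to dissolve your 2.4 mg in 0.8 mL of water. Dilute the plasmid to 0.8 mL separately. Bring both tubes to 37 °C, and only then combine them, vortex at maximum for one minute, and measure.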